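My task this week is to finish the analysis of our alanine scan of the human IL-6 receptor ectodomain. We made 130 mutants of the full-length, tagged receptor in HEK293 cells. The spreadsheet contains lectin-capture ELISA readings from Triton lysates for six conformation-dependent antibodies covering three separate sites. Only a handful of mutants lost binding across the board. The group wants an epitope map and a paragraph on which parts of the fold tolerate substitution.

The tolerance paragraph needs another experiment. Every reading describes receptor that was solubilized and then selected by a lectin. That might change epitope exposure or enrich a subset of molecules, making a sensitive region look tolerant. I need to see the protein while it is still associated with membranes.

1. I'll confirm that lysate and antibodies were titrated against wild type into the linear range, because excess could hide partial losses.
2. I'll convert readings to percent binding, 100 × (mutant − mock)/(wild type − mock), and put aside anything with tag expression under about 40% of wild type.
3. I'll flag possible global misfolding wherever all six antibodies read under 50%.
4. Most importantly, I'll rerun the panel by flow cytometry on fixed, permeabilized cells, titrating again, aiming for signal above five times background, and keeping the same criterion. The ELISA passes must go in, since retesting failures cannot uncover missed defects. If I have to sample, I'll include conserved and buried positions.
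5. I'll label each mutant retained in both, impaired in both, or format-dependent, then group them by structural region. Replicates will separate real disagreement from scatter near the cutoff.
6. I'll test disagreements for surface delivery or IL-6 signaling. Lost signaling would show that a residue matters without proving misfolding.
7. Among unflagged mutants, I'll call candidate epitope residues where the test antibody is under 25% and noncompeting controls exceed 75%. I'll inspect the structure for residues that merely support a site from behind.

Cells could flag several times more mutants in one region and agree elsewhere. The evidence is limited and the cause unproven, so I can't apply a correction factor. Flow can also miss epitope residues that ELISA finds. For now, my draft will say that most mutants retained antibody binding after solubilization and lectin capture, leaving tolerance open.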